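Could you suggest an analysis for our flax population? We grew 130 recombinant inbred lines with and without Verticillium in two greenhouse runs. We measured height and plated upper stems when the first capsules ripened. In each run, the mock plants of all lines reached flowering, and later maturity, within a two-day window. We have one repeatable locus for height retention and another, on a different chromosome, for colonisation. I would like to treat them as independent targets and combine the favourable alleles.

Stunting and colonisation can each depend on how quickly a plant develops, so they can correlate even when their mapped loci differ. In a population with a broad maturity range, you would estimate that contribution by multiplying the two traits' correlations with maturity in mock plants. Your lines develop within two days of each other, leaving essentially no room for this effect. Go ahead with your plan, without a maturity adjustment.

1. Calculate each line's height retention as its mean inoculated height divided by its mean mock height. This keeps naturally short lines from being scored as badly stunted.

2. Express colonisation as the percentage of plated stem pieces yielding fungus. Your sampling at first ripe capsule already makes the lines comparable. If many approach 100%, quantitative PCR will separate them better.

3. Plot the traits against each other for each run, and calculate the ordinary correlation with an interval from resampling lines. With unlinked loci and uniform development, little correlation is a reasonable expectation, and the plot is a routine check on it.

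4. Sort the lines into the four combinations of alleles at your two loci. With normal segregation in a biparental inbred population, about a quarter should carry both favourable alleles, which would give you roughly thirty candidates.

5. Fit each trait against both loci and their interaction, keeping the runs separate. This checks that each favourable allele still helps when the other is present.

6. Among the candidates, keep lines that meet your threshold for each trait in both runs. Retain the fungal assay, because a line that holds its height may still be heavily colonised.

7. Retest the selected lines alongside both parents in another season and then in the field. Stunting can be sensitive to growing conditions, so confirm its value there before committing to a line.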